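Two harmless tags might seem to make a harmless pair. Yet yeast that tolerates a tag on either Arg2 or Arg5,6, both arginine synthesis proteins, can need added arginine when both are tagged, possibly because an enzyme assembly weakens. Attachments can alter interactions, so only the finished combination can be validated.

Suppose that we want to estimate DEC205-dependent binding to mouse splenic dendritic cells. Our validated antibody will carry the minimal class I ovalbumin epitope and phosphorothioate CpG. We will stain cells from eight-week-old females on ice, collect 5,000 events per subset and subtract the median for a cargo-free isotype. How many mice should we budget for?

Here too, validation of a part is being extended to a whole whose additions may change its contacts.

| Yeast | Staining |
|---|---|
| Enzymes | Antibody |
| Two tags | Peptide and CpG |
| Healthy single-tagged strains | Validated parent antibody |
| Function lost | Binding gained |

The subtraction will overstate receptor binding however many mice you use. Gained binding, unlike lost function, can be tested by competition.

This epitope binds dendritic cells even on ice, including receptor-negative ones, and CpG adds a second route. Run a pilot with a similarly loaded isotype. Preincubate for 15 minutes with 100 µg/ml unlabelled antibody, 15 µM free peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide, singly and combined. If peptide competes, consider a longer peptide or antigen fusion, then retest CpG. Choose mouse numbers from variation in the final reagent's receptor-blockable signal.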